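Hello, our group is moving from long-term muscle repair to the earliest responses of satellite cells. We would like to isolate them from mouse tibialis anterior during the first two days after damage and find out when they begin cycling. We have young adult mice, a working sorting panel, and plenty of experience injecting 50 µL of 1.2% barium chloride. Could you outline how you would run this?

I would keep your concentration and cut the volume to 10 µL. How much you inject governs both how many satellite cells live and how soon they divide. Your usual dose leaves very few by 18 hours and makes activation appear sluggish. You would not have noticed in repair studies, as proliferation evens out by about the fourth day.

Begin by practising delivery along the muscle with a microsyringe, using anaesthesia and analgesia. Then collect a few muscles at 18 and 48 hours, together with some from untreated mice. Divide the injured yield by the untreated yield. A value near one-half at 18 hours is normal even with this gentler injury.

Reserve other muscles for Pax7 staining, and examine them from end to end for cell loss and undamaged areas. This check matters because few volumes have been evaluated.

Size the main experiment by dividing the cells you need by a yield from the low end of your range, and publish counts beside cycling percentages. You can keep 50 µL for late endpoints requiring complete fibre damage.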